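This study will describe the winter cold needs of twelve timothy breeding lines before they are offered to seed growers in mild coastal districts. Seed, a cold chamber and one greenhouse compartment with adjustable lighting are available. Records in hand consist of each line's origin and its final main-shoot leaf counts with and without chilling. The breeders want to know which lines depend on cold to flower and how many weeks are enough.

The customary first analysis would regress leaf number on chilling time and treat a flat slope as no response. We will treat it as inconclusive, because cold can accelerate or enable timothy heading without reducing leaf number.

**Design.** Vegetative plants will receive 0, 2, 10, 12 or 15 short-day weeks at 4–6 °C, entering 15–20 °C simultaneously. Classification will apply explicitly to 16 h days, since 20 h can conceal a northern line's requirement.

**Outcomes.** We will report heading date, proportion headed and non-heading plants over 100 days. Tillers will be scored as vegetative, elongating or generative, with ambiguous apices dissected. Main and side tillers will have separate generative percentages.

**Decisions.** Lines heading only after cold are cold-requiring. Those heading sooner or more fully are facultative, and those heading equally well without it are unresponsive. Saturation is the duration after which heading date and both percentages stop improving. Lines that never head will be retested under longer days.

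**Verification.** Because supporting evidence is sparse, conclusions will require a repeat run and the expected separation of northern and southern checks.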